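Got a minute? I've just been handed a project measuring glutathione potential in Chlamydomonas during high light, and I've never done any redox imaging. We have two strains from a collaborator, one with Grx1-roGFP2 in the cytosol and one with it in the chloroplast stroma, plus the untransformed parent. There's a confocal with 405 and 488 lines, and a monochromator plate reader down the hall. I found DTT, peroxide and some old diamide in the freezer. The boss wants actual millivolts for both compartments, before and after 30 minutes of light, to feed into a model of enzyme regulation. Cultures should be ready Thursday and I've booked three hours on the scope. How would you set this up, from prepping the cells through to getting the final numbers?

I'd use the confocal, which handles chlorophyll background better, and trap the sensor with N-ethylmaleimide (NEM), since its light response can reverse before you focus. Order NEM now, plus fresh diamide.

1. Grow all three strains to about 2 million cells/mL, aiming for three independent cultures each. Rehearse with spare cells before Thursday if possible.

2. Sample before and after 30 minutes of high light (perhaps 1,000 µmol photons/m²/s at constant temperature), alongside a growth-light control. Add fresh NEM to 10 to 20 mM while still illuminated, wait 10 minutes, then wash.

3. For each strain's endpoints, treat separate aliquots with 10 mM fresh DTT or 2 to 5 mM diamide for 10 to 15 minutes. Peroxide at 10 mM is a backup. Check that doubling the doses changes nothing, and that NEM-blocked cells no longer respond to oxidant.

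4. Image on agarose pads, exciting sequentially at 405 and 488 nm and collecting 500 to 530 nm. Set gains on the endpoints to avoid saturation, then lock them. Aim for 30 cells per sample.

5. Subtract the identically treated parent's signal from each channel and calculate R = I405/I488.

6. Calculate the oxidized fraction as OxD = (R - Rred)/[k(Rox - R) + (R - Rred)], where k is the oxidized 488 intensity divided by the reduced one.

7. At 25 °C, E in mV is approximately -290 - 59(pH - 7) + 29.6 log10[OxD/(1 - OxD)]. Use cultures as your replicates. I've used -290 for the midpoint because fusing Grx1 seems to lower it from plain roGFP2's customary -280. That isn't settled, so state the value you use, and ask whether your collaborator has titrated this construct.

Your biggest uncertainty is pH. The stroma goes from roughly 7 in darkness to 8 in light, worth 59 mV, so give the modeler OxD and a range of pH assumptions. Outside about 10 to 90% oxidation, report a limit rather than an exact potential.

The plate reader is useful for testing doses, and can take over replicates if your signal is several times the parent's.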